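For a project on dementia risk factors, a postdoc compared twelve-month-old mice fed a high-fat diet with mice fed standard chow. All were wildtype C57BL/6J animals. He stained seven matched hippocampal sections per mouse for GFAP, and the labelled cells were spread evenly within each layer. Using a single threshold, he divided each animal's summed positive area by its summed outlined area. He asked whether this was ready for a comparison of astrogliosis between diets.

His measurement is suitable. Overall coverage can mislead when focal lesions, such as amyloid plaques, gather GFAP-rich astrocytes around them while the remaining tissue loses staining. That pattern appears in only some reports, and one checks for it by measuring large clusters separately. Ordinary wildtype mice do not develop amyloid plaques, however, and his staining has no foci, so a size filter would probably add little. I advised him to confirm on overlays that the threshold follows the cells, then compare the diets as planned, with one coverage value per mouse.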